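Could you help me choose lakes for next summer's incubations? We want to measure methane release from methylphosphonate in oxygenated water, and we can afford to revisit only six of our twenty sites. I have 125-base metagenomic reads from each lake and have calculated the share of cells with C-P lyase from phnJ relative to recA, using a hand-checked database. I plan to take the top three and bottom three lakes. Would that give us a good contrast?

It would if the ranking reflects the pathway, so establish that before booking fieldwork. Even with a checked database and tuned cutoffs, phnJ can run about tenfold above a required partner and move in the opposite direction. Background matches could flatten your contrast or put the wrong lakes on top.

1. Add phnI and phnM. Confirm that they accompany phnJ in freshwater reference genomes, and record copy numbers, since phnM can have extras.

2. Search each gene separately. Calculate its prevalence as (hits ÷ gene length ÷ mean copies per carrier) ÷ S, where S is the mean of hits ÷ length for recA and several other universal single-copy genes.

3. Take ratios between partners in each lake. They should be near one, with counting error and the spread of the single-copy genes setting a rough tolerance.

4. List best-hit lineages by gene and lake. Distrust any that are plentiful for one subunit and absent for another, then recalculate from those shared by all three.

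5. Follow up any excess by raising the identity cutoff, searching suspect reads against a general protein database, looking for pileups on one reference segment, and examining neighboring genes in assemblies. False matching is an inferred explanation, and these checks test it. A good correction brings the partners together.

6. Rank the lakes once per gene. Two rankings cannot outvote the third, because two genes may attract the same suspect lineages.

7. Where gaps remain, report all three values and provisionally use the lower, taxonomically credible ones. Thin freshwater references could also depress a count, so let your data identify the outlier.

Then choose three lakes that are high by every gene and three that are low by every gene. That gives you a contrast in genetic potential, and the incubations will test whether activity follows.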